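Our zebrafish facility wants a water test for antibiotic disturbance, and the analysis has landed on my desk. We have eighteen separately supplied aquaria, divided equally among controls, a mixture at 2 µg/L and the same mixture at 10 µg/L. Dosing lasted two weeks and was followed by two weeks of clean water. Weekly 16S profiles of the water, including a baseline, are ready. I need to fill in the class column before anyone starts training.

Tank water keeps a different timetable from the fish living in it. A low dose may take two weeks to shift it clearly, and the shift can fade after one clean week while skin stays altered. If I marked everything after dosing as disturbed, I could be teaching the model to flag ordinary water.

I will therefore mark baselines and controls undisturbed, week 1 at the low dose uncertain, and weeks 3 and 4 provisionally "no detectable disturbance". Exposure gets its own column.

After reserving one aquarium per group, I will test each dose against same-day controls, starting with week 2. That means Bray–Curtis at equal depth, PERMANOVA with aquaria permuted, and a comparison of treated-to-control distances with control-to-control and baseline distances. Chance R² for ten aquaria averages 1/9. Only sets with excess divergence become positives, and ambiguous ones stay out.

Scores in the reserved dosed aquaria should rise and then fall. The timings have little replication behind them, so our data can overrule my provisional labels. None of this establishes fish recovery.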